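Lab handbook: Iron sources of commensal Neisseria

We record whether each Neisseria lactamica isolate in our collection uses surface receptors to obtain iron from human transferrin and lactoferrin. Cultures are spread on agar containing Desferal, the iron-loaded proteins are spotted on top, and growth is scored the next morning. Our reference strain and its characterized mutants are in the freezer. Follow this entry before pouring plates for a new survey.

1. Find the Desferal concentrations at which a receptor-null mutant fails while its parent grows strongly. Merely clearing the lawn can leave receptor-independent growth at the spot, probably fed by released iron.
2. Titrate separately for each protein, because lactoferrin holds iron more tightly than transferrin.
3. Score isolates comfortably above the lowest passing concentration, always including the mutant to reveal any bypass.
4. Test knockouts at both ends of the passing range, because heavy chelation can make a helper gene appear essential.
5. Recalibrate after changing strain background or medium, since thresholds may shift.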